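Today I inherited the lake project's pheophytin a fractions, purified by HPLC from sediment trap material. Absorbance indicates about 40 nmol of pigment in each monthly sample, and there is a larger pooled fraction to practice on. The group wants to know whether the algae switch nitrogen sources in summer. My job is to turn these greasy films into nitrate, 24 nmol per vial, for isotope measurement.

My first instinct is to load extra pigment because the films will not dissolve in water. But insolubility is a poor predictor here. Even dried vanadyl octaethylporphine gives up nearly all its nitrogen without UV when the persulfate is strongly alkaline. The low yields associated with persulfate alone probably reflect a shortage of base, so borrowing one could waste most of my material.

I will therefore make 0.05 M recrystallized potassium persulfate in a full 0.5 M NaOH. With four nitrogens per molecule, I need 24/4 = 6 nmol of pigment. Each dried portion gets 1 mL in a tightly capped, combusted vial, then 55 minutes at 120°C.

What holds for a pure standard is not established for lake chlorins. I will split the pool, give half six hours of UV in dichloromethane before drying, and carry blanks through both routes. Chemiluminescence will give me the yield as net nitrate divided by 24 nmol. If yields and δ15N agree, I can drop irradiation and its solvent blank. Until then, the monthly samples keep it.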